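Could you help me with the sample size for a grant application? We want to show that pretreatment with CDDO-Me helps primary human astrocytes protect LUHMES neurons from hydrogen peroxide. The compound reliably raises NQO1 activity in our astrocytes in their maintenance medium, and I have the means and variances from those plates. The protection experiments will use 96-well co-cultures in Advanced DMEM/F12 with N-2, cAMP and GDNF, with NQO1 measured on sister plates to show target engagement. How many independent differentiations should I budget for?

Your existing effect size may not survive the move, so settle the medium before calculating anything. Advanced DMEM/F12 neuronal medium can drive astrocytic Nrf2 to an apparent maximum. In that co-culture, I would expect CDDO-Me, like other Keap1-directed activators, to give about 1-fold over vehicle or slightly less. No number of differentiations would recover the response. I suggest this plan.

1. Seed astrocytes alone at your co-culture density in maintenance medium, your LUHMES medium and Neurobasal with B-27, for the exposure time you intend. Neurobasal is the best lead, though its support is limited to astrocytes alone with 20 mM added KCl. Standard DMEM/F12 with N-2 is a reserve that seems to spare the baseline, but its drug response is uncertain.
2. Treat each with vehicle or 10 nM CDDO-Me for about 30 hours. Measure NQO1, diluting the strongest lysates to check linearity.
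3. Calculate B = test-medium vehicle / maintenance vehicle, and F = treated / vehicle within each medium. With a fixed ceiling, F will be roughly your maintenance F divided by B. A high B with F near 1 points to saturation.
4. Check that Nrf2 siRNA abolishes any baseline rise and non-targeting siRNA does not, since other pathways also regulate NQO1.
5. If you find saturation, replace the basal medium first. The responsible ingredient is unknown, and the rise occurs without cAMP, GDNF or neurons, so omitting supplements will probably waste time.
6. Take a medium with B near 1 and preserved F into a pilot co-culture. Confirm that the neurons differentiate and NQO1 is induced. Use that effect and variance to size the engagement assay, and pilot survival in the same medium to size the protection study.

The evidence behind this warning is narrow, which is why you should check your own cells. A raised baseline might also make untreated astrocytes look unusually protective, although that has not been tested directly.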